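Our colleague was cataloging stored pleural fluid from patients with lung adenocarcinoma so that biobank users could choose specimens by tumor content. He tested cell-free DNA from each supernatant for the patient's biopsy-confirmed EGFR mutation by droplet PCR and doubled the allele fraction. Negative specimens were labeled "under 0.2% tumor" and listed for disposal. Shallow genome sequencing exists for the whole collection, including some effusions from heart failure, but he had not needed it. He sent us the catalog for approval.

The disposal list should wait. Failure to detect one EGFR variant does not limit how much tumor DNA a specimen holds, so some valuable material may be on it. Simply substituting ichorCNA values would also mislead. In plasma, they sometimes bottom out around 5% and elsewhere reach zero despite detectable mutations. Pleural fluid may behave differently, so we recommend the following.

1. Run ichorCNA on everything, allowing for results from zero to tens of percent among the negatives.
2. Most importantly, determine the local floor. Use benign effusions kept out of the reference panel together with cancer patients' specimens independently known to contain little tumor. Benign fluid alone may give an optimistic answer.
3. Correlate sequencing with PCR within each quartile of positive allele fractions. If sequencing stops falling while PCR continues, catalog values at that level as unquantifiable.
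4. Retain negatives clearly above the floor as possible PCR misses. Check their copy number patterns against the biopsy, other drainages and the clinical history. The chance of loading no mutant molecule is about exp(−300 × nanograms assayed × expected allele fraction). With 4 ng and an expected 5%, that is exp(−60), so low input would be no explanation.
5. If users need numbers below the floor, add fragment lengths. Compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict PCR allele fraction from their first two principal components, chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths. Doubling its output approximates tumor fraction only for diploid heterozygous mutations, and EGFR is often amplified.
6. Validate with whole patients left out, examining the low range separately, since these size windows come from plasma.

Agreement between the forest and ichorCNA is not independent confirmation, because they share reads and both lean on copy number. Neither is established for tumors with few chromosomal changes.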